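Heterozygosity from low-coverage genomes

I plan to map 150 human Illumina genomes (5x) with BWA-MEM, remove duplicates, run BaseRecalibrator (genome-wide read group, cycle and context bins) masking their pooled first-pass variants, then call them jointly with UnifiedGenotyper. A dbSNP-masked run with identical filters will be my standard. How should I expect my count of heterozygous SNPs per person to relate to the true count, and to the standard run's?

The mask comes from the same samples that you will call, which looks circular. BaseRecalibrator treats every unmasked mismatch as an error, so true variants missed in the first pass lower the estimated base qualities. To reinforce the first-pass calls, though, recalibration would have to act on particular sites, or the missed variants would have to supply an appreciable share of the mismatches in a bin.

Neither applies here. The bins pool bases across the genome, so a base gets the same adjustment whether or not its site was masked. Pooling 150 people also gives about 750x coverage, which finds nearly all the common variants that make up most of each person's heterozygosity. The misses will mainly be singletons and other rare alleles. As a rough estimate, 50,000 unmasked heterozygous sites per person, with half their reads carrying the alternative allele, add about one mismatch per 100,000 bases. Against an error rate of one per 1,000 at Q30, that is a shift of around 0.04 Phred units, and it is still under half a unit at Q40. A dbSNP mask misses some private variants too.

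Depth is what separates your count from the truth. At a mean of 5x, each allele receives about 2.5 reads. With Poisson sampling, about 16% of heterozygous sites have at least one allele entirely unread, and about 29% have fewer than two alternative reads. Joint calling helps establish that a shared site is variable, but UnifiedGenotyper does not use haplotypes to recover an individual's unsampled allele. Many heterozygotes will be called homozygous or left uncalled, outnumbering false positives under ordinary filters.

Expect your count to fall below the true count, by very roughly 10–30% depending on filters, and to be nearly identical to the dbSNP-masked run's, probably within about 1%. Both runs will share the same shortfall from low coverage.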